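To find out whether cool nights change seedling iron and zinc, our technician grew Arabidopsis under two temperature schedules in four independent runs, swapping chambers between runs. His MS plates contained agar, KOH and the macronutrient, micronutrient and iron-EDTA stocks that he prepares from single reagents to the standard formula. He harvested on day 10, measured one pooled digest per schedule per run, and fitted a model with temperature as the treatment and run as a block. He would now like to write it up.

Metal levels in plate-grown seedlings depend on the chelators in the medium as well as on the metals supplied. This becomes a difficulty when a commercial MS powder includes citrate, which the published formula does not. Seedlings may then contain less iron, and groups may differ in zinc in ways that they would not on standard medium. Anyone using such a powder should compare it with medium made in the laboratory, with and without added citrate.

Our technician's stocks already come from single reagents and follow the standard formula, and he added only agar and KOH. Citrate from a premix therefore had no route into his plates. A citrate series would address a separate question, and he does not need one to answer his own.

I would approve the analysis as it stands. The runs provide replication, the ages match, and swapping chambers guards against mistaking a chamber effect for a temperature effect. He should report the estimated change in each metal with its confidence interval and describe the medium in his methods.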